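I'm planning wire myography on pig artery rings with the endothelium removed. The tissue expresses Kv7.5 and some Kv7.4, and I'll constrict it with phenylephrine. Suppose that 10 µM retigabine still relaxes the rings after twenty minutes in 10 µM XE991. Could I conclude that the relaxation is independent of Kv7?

You'd be equating inhibited with absent, and a surviving fraction can do the whole job once boosted. Bacteria, for example, can grow on a crippled biotin-making enzyme if they overproduce it, so its catalytic residue looks unnecessary. In your rings, retigabine might boost the unblocked channels and make Kv7 look unnecessary too.

At 10 µM, XE991 can spare about half the current of Kv7.5-containing channels, and retigabine can more than restore it. Kv7.4 barely recovers. Results differ among labs, and for pig arteries this is only a suspicion.

To settle it, voltage-clamp myocytes from that artery in vehicle, XE991, and both drugs. Find conditions giving near-complete block, then repeat the myography. Relaxation through Kv7 should shrink, and only what persists points to another target.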